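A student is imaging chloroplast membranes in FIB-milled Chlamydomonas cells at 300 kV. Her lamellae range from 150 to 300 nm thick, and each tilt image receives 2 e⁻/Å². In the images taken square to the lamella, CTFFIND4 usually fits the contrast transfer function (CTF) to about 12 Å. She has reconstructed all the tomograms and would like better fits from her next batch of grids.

In untilted lamella images, the resolution of a CTF fit follows local thickness and barely responds to dose between about 1 and 9 e⁻/Å².

**What would she gain by tripling the exposure?**

She should expect a higher confidence score with about the same fitted resolution. The likely reason is that different depths lie at different defocus values, which blurs the outer Thon rings however many electrons arrive.

**What should she change instead?**

She should mill thinner. To set a target, she can measure thickness in each tomogram, plot the fitted resolution of its untilted image against it, and read off the thickness that meets her needs. A ceiling near 180 nm is a sensible start for averaging, although it is not a known CTF threshold.

**How will she know whether it worked?**

She should confirm that the new lamellae really are thinner and that their fits reach finer resolution. A better score alone does not show this. The check matters because the link with thickness is correlational and may differ in algae.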